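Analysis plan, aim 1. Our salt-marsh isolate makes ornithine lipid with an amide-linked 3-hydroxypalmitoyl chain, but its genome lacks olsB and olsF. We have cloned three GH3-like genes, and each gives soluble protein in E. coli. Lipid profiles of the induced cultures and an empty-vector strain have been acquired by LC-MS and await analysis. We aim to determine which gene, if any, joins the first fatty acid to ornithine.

GH3-like proteins adenylate free acids, and an active one may make nothing detectable in living E. coli, possibly because free fatty acid is scarce. The culture profiles will therefore exclude no candidate.

Our primary screen will use crude lysates supplemented with ATP, Mg²⁺, ornithine and fatty acid dispersed in Triton X-100. Palmitate and 3-hydroxypalmitate will be tested separately, since the acid matching the native lipid can give a far weaker signal. We will accept N-acyl ornithine peaks that are absent from empty-vector reactions and fall sharply without ATP, magnesium or fatty acid.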